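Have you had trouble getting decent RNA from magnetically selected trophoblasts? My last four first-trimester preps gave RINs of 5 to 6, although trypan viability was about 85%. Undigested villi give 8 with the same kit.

I don't do bench work myself, but my best bet is that degraded RNA from syncytial fragments and dead cells is coming through with your trophoblasts. Trypan counts overlook that debris, so viability can look fine. Your villi giving 8 largely clears the kit and starting tissue.

In order of likelihood, I'd consider these causes.

1. Debris is sticking to the cells or column. Include DNase I at about 0.1 mg/ml in the digest, use Percoll if you don't already, and wash two or three times at 200 to 300 g for five minutes. Annexin-based dead cell removal before selection and a second column can both help, at some cost in yield.
2. The cells are deteriorating during processing. Digest in rounds of about 10 minutes, quenching each harvest in cold serum-containing medium, and keep selection cold and quick. Crude trypsin and DNase can carry RNase, so wash them out well.
3. Lysis is too slow or dilute. Remove all the supernatant, add at least 350 µl of guanidinium buffer with reducing agent as your kit specifies, and homogenise immediately.
4. There is too little RNA for a reliable RIN. If you're below about 25 ng/µl on a Nano chip, rerun an appropriately diluted aliquot on a Pico chip and inspect the trace.

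To tell these apart in one prep, lyse similar cell numbers after digestion, just before selection and after elution. Also plate some selected cells on fibronectin for two hours, rinse well and lyse in the well. A rebound after rinsing points to debris or dying cells, while the earlier samples show where the damage enters.

If you select on HLA-G, a second column may recapture syncytial fragments, which stain weakly for it. Check the eluate with Hoechst, remove large multinucleated bodies with a micropipette and see whether the RIN improves, as they may not be the cause.

If cleanup fails, sort live, mononucleated singlets into lysis buffer. Your four existing samples may still suit short-amplicon qPCR or ribodepletion libraries, particularly with DV200 above 50%, but check CGB and CYP19A1 first, since syncytial carryover would also skew expression.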